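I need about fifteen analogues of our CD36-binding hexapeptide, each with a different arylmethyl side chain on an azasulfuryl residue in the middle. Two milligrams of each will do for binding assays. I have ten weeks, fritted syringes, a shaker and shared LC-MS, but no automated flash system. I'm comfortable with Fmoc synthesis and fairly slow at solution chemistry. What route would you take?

I'd make one azasulfurylglycine block and diversify on resin, so the solution chemistry happens once.

1. Allow four weeks for about 1 mmol of block. Join an Alloc-amino hydrazide (Fmoc won't survive alkylation) to an amino tert-butyl ester's 4-nitrophenyl sulfamidate. Protect the sulfonyl-bound hydrazide nitrogen with Fmoc-OSu/sodium carbonate, or coupling may deliver mainly the first residue. Cleave the ester with TFA.
2. Couple 1.25 equivalents to 0.5 mmol of resin with DIC/HOBt, checking a pilot by LC-MS. Cap, then remove Fmoc.
3. Trial benzyl bromide and 40% aqueous tetraethylammonium hydroxide, three equivalents each, in DMF for 18 hours. Check for double alkylation and confirm the site by MS/MS.
4. Alkylate 30 µmol portions in parallel. Remove Alloc with Pd(PPh3)4/dimethylbarbituric acid and wash out palladium with sodium diethyldithiocarbamate. Elongate and cleave, reserving three weeks for HPLC.

If selectivity is poor, alkylate an Alloc-protected tripeptide ester in solution. Keep spare resin for repeats.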